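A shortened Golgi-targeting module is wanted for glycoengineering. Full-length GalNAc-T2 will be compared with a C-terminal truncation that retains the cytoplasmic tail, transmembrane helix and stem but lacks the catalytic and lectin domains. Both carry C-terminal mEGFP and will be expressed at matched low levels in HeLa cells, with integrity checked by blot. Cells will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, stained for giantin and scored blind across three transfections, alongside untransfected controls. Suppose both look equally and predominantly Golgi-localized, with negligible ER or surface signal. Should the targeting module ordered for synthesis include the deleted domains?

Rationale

The decision depends on whether the tail, transmembrane helix and stem are sufficient to hold a foreign luminal domain in the Golgi. The truncation tests this directly, since mEGFP occupies the position that an engineered enzyme would take in this type II membrane protein. Equal localization would mislead only if something concealed a retention defect or supplied the missing function.

Concealment could occur if escaping protein were cleaved in the stem and secreted, or delivered to lysosomes, leaving the Golgi as the only bright compartment. However, protein merely passing through would usually also appear in the ER, in vesicles or at the surface, and extensive intracellular cleavage should yield fragments on the blot. Predominantly Golgi signal at matched low expression makes a large defect unlikely. Triton could extract some surface protein, but mild permeabilization after crosslinking is unlikely to erase a substantial pool, and mEGFP detection needs no antibody access.

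The missing function might instead come from endogenous GalNAc-T2, with the truncation retained by associating with the intact enzyme. Any such association would nevertheless be mediated by the segments being kept, so the module would still work in comparable cells. No host lacking GalNAc-T2 is specified, and tail recognition, transmembrane sorting and stem interactions already provide ordinary explanations for retention.

Giantin staining also cannot establish that both proteins occupy precisely the same cisternae. Cisternal position can influence the order in which glycans meet enzymes, but the stated requirement is Golgi targeting, and nothing in the supposed result suggests a shift. Restoring the deleted domains to cover that possibility would add roughly 450 residues, along with an active transferase and a sugar-binding lectin that could interfere with the intended glycosylation.

The module ordered for synthesis should therefore comprise the cytoplasmic tail, transmembrane helix and stem exactly as tested, without the catalytic and lectin domains. Confidence in this choice is high, and no further experiment is needed before ordering.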